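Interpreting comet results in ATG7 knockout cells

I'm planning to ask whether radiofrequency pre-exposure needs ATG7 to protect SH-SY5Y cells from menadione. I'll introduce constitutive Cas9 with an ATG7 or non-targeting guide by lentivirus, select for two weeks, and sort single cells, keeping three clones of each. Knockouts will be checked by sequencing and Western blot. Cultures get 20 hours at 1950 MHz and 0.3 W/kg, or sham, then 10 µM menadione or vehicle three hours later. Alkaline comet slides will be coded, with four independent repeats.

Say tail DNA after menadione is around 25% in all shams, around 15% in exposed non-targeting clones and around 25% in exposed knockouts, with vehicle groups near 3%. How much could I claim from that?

The signal begins with menadione redox cycling, which produces oxidants that are either scavenged or go on to damage DNA. Some lesions are repaired before harvest, some badly damaged cells may detach, and the remaining breaks and alkali-labile sites become tail DNA. The number therefore reports net damage in recovered cells, and cannot distinguish less oxidant production from better scavenging or faster repair.

Loss of ATG7 could alter any of those steps, making extra sensitivity or an assay ceiling look like lost protection. Here, however, both genotypes give about 3% with vehicle and 25% with menadione after sham treatment, and 25% is well below saturation. Selective cell loss would have to remove many damaged cells specifically from the exposed controls to mimic the ten-point drop. That is unlikely after a brief, moderate challenge, and cell counts at harvest would show it.

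Lentivirus, persistent Cas9, selection or cloning might themselves abolish the response. Yet the non-targeting clones went through all of these and remain protected, so that explanation fails. Agreement across three clones per group also makes a chance clonal trait unlikely. What the knockouts do share is one guide, but an off-target explanation needs the same unintended gene to be disabled in all three and to be essential for this response. That is possible but much less likely than the verified ATG7 loss.

The data would support the claim that ATG7 is required for radiofrequency pre-exposure to reduce menadione-induced DNA damage in SH-SY5Y cells under these conditions, provided the genotype-by-exposure interaction holds across clones. Protection of roughly 45% of the induced damage is lost without a change in underlying sensitivity. Guide-resistant ATG7 rescue would strengthen this. Autophagy is the natural candidate, but ATG7 has other functions, so naming that pathway needs another autophagy gene, and claiming its induction needs flux measurements.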